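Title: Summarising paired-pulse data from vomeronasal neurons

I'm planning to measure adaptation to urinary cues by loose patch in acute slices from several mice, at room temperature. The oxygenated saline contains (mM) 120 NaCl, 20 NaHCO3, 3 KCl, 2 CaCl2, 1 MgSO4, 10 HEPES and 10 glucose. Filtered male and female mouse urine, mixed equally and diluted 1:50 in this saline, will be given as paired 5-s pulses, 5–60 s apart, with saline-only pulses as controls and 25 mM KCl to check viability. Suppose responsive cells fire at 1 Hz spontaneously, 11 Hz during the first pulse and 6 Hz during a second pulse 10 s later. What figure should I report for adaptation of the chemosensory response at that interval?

I need to separate evoked firing from what the cell does anyway. Subtracting the spontaneous 1 Hz leaves 10 Hz for the first pulse and 5 Hz for the second. Using the raw rates would give a 45% reduction and slightly understate the change.

Before calling that firing chemosensory, I should consider whether urine could excite the cells directly, since saline pulses do not control for its urea or potassium. Urea at very roughly 1 M becomes about 20 mM after dilution. That is a modest osmotic change from an uncharged, fairly permeant solute, and I would not expect it to drive an elevenfold rise in firing.

Potassium deserves more thought. Roughly 100–250 mM in urine would add 2–5 mM to the existing 3 mM, which could nudge these high-resistance neurons. Still, it is well below the 25 mM used to fire them deliberately, resting potential follows the potassium equilibrium potential only partly, and vomeronasal receptors are strongly activated by urine at this dilution. A small contribution is plausible, but I doubt it accounts for a 10 Hz response. Even a constant 1 Hz contribution would only move the reduction from 50% to 56%, and it would take about 3 Hz to reach 70%. Potassium would also act broadly, so KCl-responsive neighbours that ignore urine would be reassuring, and a pulse of saline matched for potassium and urea would confirm this cheaply.

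I would report 50% adaptation at the 10-second interval, equivalent to a baseline-subtracted paired-pulse ratio of (6 − 1)/(11 − 1) = 0.50. I would calculate it per cell using identical counting windows, check that firing has returned to baseline before the second pulse, and state whether the interval runs from the start or end of the first pulse.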